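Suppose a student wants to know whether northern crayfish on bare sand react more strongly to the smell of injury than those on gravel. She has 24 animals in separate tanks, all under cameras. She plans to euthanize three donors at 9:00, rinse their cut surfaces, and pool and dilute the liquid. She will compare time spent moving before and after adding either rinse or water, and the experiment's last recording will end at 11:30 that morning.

**1. When is it worth storing alarm cue?**

Storage helps when testing spans many days, each of which would normally cost another donor. Despite the belief that freezing ruins it, northern crayfish cut-site rinse still reduces movement after about a month at −20°C, even at one donor per 10 L. Labs don't all get this result, so anyone switching should first confirm that thawed rinse matches fresh and outperforms water at their working dose.

**2. Would freezing spare any animals here?**

It would spare none. Her whole experiment ends two and a half hours after collection, so a single batch supplies every tank while it is still fresh. There is no second day of donors to replace, and validating frozen rinse would itself take extra animals.

**3. How should she proceed?**

She should give all the cue tanks the same dose, score each crayfish against its own baseline, and compare the effect of rinse relative to water on the two substrates. She should use fresh rinse, just as she planned.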